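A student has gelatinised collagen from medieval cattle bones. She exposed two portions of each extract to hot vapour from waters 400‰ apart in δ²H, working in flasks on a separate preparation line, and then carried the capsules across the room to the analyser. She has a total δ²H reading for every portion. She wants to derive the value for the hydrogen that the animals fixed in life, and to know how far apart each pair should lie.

Each reading is a mixture, δtotal = (1 − f)δfixed + fδex, where f is the exchangeable fraction, δex = α(δwater + 1000) − 1000, and α is the fractionation factor. Subtracting paired readings gives f = Δδtotal/(αΔδwater).

The familiar 17–25% misleads when collagen equilibrates online, under vacuum at 60°C for two hours, where about 6% exchanges. Her preparation was hot and offline, so the familiar range is the appropriate starting point. With α = 1, it predicts gaps of about 70–100‰. Laboratories differ, so she should check f for every pair, then calculate δfixed = (δtotal − fδex)/(1 − f).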